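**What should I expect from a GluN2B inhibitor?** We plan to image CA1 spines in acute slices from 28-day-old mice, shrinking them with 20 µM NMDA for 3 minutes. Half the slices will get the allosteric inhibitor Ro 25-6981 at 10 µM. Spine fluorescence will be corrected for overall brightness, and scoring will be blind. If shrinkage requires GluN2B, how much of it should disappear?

**Best answer.** Most people would ask whether bleaching could mimic shrinkage, but your brightness correction deals with general fading.

I'd look at the assumption that an inhibited protein is as good as gone. It is still in the cell, and whatever contacts it keeps can produce results that its absence never would. In fly wings, pulling a scaffold protein away from cell junctions releases a partner that largely stays put when the scaffold's gene is lost, possibly because the displaced protein disturbs existing complexes.

Your receptor also stays, and the contact it keeps is with its agonist. Ro 25-6981 binds the amino-terminal domain and reduces ion flow, but NMDA can still bind. This form of shrinkage happens to need agonist binding and the GluN2B cytoplasmic tail, and no ion flow. So expect a volume loss of roughly 15% in both groups, which would tempt you to call GluN2B dispensable.

Shrinkage requires GluN2B, yet survives even a dose of Ro 25-6981 that halves the synaptic NMDA receptor response. To see the requirement, compete at the GluN2B glutamate site with conantokin-G. Preincubate slices in 2 µM peptide or vehicle for 40 minutes, keep it present throughout imaging, and compare volumes 50–60 minutes after NMDA. With that antagonist, expect most of the shrinkage to disappear.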